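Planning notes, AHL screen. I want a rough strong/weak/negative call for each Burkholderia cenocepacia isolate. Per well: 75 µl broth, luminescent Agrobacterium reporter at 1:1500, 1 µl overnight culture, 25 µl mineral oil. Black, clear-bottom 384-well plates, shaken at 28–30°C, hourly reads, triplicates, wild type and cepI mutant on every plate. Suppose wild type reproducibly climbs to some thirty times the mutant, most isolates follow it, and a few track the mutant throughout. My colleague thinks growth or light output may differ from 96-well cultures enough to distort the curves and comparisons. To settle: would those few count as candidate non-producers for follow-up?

Your colleague is right that small wells under oil can limit oxygen, which affects both growth and luciferase output. However, you are comparing isolates with controls in the same format on the same plate, so those effects are largely shared. To spoil a rough call, they would have to erase most of a thirtyfold difference, and your wild type and most isolates show that they don't. Curve shapes may differ from 96-well ones without changing the calls.

What would not cancel is a difference peculiar to an isolate, such as poor growth or inhibition of the reporter. Either could hide production, but it would have to suppress nearly all the induction for the entire run. Slow growth would more likely give a late or weak rise, while killing the reporter would tend to push light below the mutant's level, provided that baseline is measurable. Tracking the mutant throughout fits a lack of detectable AHL better.

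So yes, those few count as candidate non-producers, and you needn't repeat the screen in 96-well plates. During follow-up, confirm that they grew and that added C8-HSL lights up the reporter in their presence, then examine cepI and cepR.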